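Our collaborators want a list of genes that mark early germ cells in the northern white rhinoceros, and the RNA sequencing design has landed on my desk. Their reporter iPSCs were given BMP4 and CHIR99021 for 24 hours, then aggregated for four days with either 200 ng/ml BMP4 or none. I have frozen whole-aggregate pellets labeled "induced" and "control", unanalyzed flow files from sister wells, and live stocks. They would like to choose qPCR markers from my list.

The first thing most people would do is sequence both sets and keep whatever rises in "induced". Here that list could be backwards. Both sets were preinduced with BMP4 and a WNT agonist, after which extra BMP4 can suppress germ cell formation in some lines. The "control" pellets might be richer in germ cell-like cells, leaving me to recommend markers of other lineages.

Before making libraries, I will relabel the tubes by dose and gate the flow files against undifferentiated and reporter-free cells. Then I will run equally replicated aggregates at 0, 10, 40 and 200 ng/ml. Evidence that zero works best is limited, so this clone must settle the question itself.

I will pick the dose by day 4 percentage and yield (positive fraction multiplied by live cells per aggregate), and confirm SOX17, TFAP2C, POU5F1 and NANOS3 with diminished SOX2. From that condition I will sequence sorted positives against sorted negatives and starting iPSCs. Even if I use zero, I cannot call these genes BMP-independent, because every aggregate had BMP4 beforehand.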